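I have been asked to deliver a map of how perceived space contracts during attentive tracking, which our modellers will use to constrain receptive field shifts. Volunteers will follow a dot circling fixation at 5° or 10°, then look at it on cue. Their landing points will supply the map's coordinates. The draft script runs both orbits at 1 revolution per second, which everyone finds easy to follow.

My map would show contraction even if perception were accurate. Saccades land inside an orbit long before attention fails near 2 rev/s, and I expect roughly 30% undershoot on our outer ring.

I'll choose speeds by gain, meaning amplitude divided by radius. Accepting 0.85 allows about 20°/s along the path, so f = 20/(2πR) gives 0.64 rev/s at 5° and 0.32 at 10°. Scaling by path speed is tentative, so I'll pilot both rings, keeping short saccades. The modellers mustn't treat the remaining undershoot as perceived position either.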